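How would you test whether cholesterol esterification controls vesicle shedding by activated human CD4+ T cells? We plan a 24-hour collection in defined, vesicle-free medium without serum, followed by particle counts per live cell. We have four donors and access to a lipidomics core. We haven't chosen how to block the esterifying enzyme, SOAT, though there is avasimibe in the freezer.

Best answer. People will warn you about serum particles, but your medium takes care of those. Think instead about the blocker, because your whole conclusion will rest on its selectivity. A tool that changes two components of a structure cannot tell you which one matters to that structure's behaviour. Vesicles are made from membrane, so any other lipid that your drug alters could change the count and make SOAT seem more important than it is.

This applies to the tube in your freezer. In your cell type, a day of non-toxic avasimibe also suppresses glucosylceramide synthase (GCS). Ceramide builds up in the plasma membrane, and hexosylceramide falls about as much as with the GCS inhibitor D-PDMP. The evidence is slim, and doesn't tell us what happens to shedding.

I'd split each donor's cells among vehicle, avasimibe, pactimibe and eliglustat. Pactimibe inhibits SOAT and spares GCS, while eliglustat is selective for GCS. Titrate the two SOAT inhibitors to similar ester depletion without toxicity. Avoid casual swaps: the SOAT1 inhibitor K604 affects GCS in some donors, and D-PDMP has off-target effects, so matching it wouldn't implicate GCS.

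Ask the core for esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. An avasimibe effect shared only by eliglustat points to GCS, and one shared by both drugs may involve both pathways. One shared only by pactimibe, with sphingolipids unaltered, supports SOAT.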